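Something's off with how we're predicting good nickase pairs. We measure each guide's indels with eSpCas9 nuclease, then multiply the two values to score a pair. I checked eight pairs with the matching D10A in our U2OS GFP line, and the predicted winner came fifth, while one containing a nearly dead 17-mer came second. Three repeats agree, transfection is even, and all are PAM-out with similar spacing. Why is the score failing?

Most likely, nuclease indels are a poor proxy for nicking. They require cleavage by both HNH and RuvC plus misrepair, whereas D10A uses only HNH. eSpCas9 tolerates truncation poorly, but if that mainly impairs RuvC, your 17-mer may still nick adequately. A strong partner may also compensate for a weak one. The mechanism is unsettled, but multiplying misses both possibilities, as well as pair-specific repair.

Take your measured winner, and screen future pairs directly with the matching D10A. Include guides you rejected for low nuclease activity or spacer length, ideally with several partners each, since not all will work.

To confirm, I'd check in this order:

1. Run each guide alone with D10A. GFP loss would suggest single-nick mutagenesis or transcriptional blocking, which fades with passaging.
2. Sequence all eight pairs' amplicons. If indels and GFP loss rank differently, look at reading frame and deletion size.
3. Extend the 17-mer to 20 bases. If nuclease activity recovers while the pair barely changes, the proxy is at fault.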